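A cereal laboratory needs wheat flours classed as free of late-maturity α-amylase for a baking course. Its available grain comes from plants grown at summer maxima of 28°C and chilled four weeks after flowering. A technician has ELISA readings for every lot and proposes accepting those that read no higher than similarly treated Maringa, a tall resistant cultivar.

**Why might affected lots pass?**
Chilling after warm growth can induce the enzyme despite Maringa's 7B (LMA-1) resistance, raising the benchmark.

**What should set the limit?**
Use replicated, shocked Hartog and Janz, provisionally taking their mean log optical density plus three standard deviations. In each run, verify that they stay near their unshocked values while shocked susceptible controls read clearly higher. Otherwise, repeat the run.

**Will Maringa always rise?**
No, results differ between laboratories. Compare shocked and unshocked Maringa locally, keeping both out of the limit.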